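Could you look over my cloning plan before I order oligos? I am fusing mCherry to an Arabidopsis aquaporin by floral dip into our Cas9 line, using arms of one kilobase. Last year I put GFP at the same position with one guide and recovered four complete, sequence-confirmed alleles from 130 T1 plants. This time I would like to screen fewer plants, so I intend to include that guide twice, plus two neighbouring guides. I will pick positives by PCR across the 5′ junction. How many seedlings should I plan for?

Plan for at least a hundred transformants, and build the construct with one cassette. Your guide already delivers about 3% precise events. From that starting point, further copies or neighbouring guides may not increase cutting, and they can cost you half or much more of your precise alleles. The junction-positive rate can hold steady meanwhile, so you would discover the loss only when validating lines. Here is how I would proceed.

1. If you think a neighbour might be better, test each guide alone in your Cas9 line and measure indels in about twenty transformants apiece. Do not rely on performance in an all-in-one vector.

2. Clone the mCherry donor with a single cassette of the best guide. Without new ranking data, use last year's.

3. Use junction PCR only to shortlist plants. Call a plant precise when primers outside both arms give the correct full-length product, and report the two rates separately. Junction counts predict precise yield poorly.

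4. Screen about 3/p transformants, where p is the precise rate, for a 95% chance of at least one event. That gives 100 at 3%. Collect spare seed, since the new insert may behave differently.

5. Stay with this construct if it yields a few percent. Should it fall to around half a percent, try the runner-up guide alone and a construct with three or four cassettes, dipping the original in parallel. Poor targeting is the circumstance in which extras can pay off, and they can apparently share a U6 promoter type without silencing.

6. Before adopting an alternative, confirm that it improves both indel frequency and precise yield, comparing precise counts by Fisher's exact test.

This advice rests on few loci, the mechanism is unproven, and findings elsewhere are mixed. If you have spare plants, dip your four-cassette design beside the single one to check it at your gene.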